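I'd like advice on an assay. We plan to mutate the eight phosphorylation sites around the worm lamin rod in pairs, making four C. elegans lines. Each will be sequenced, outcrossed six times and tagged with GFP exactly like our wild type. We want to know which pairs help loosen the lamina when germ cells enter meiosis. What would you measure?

Stray editing mutations would be most people's first fear, but your outcrossing largely deals with them. I'd think instead about how much each line leaves working. If an outcome requires only a sliver of the usual activity, you can remove contributors in turn and find that none seems to matter. Yeast with a real splicing defect, for example, can still grow on plates that demand the spliced product, because they need so little of it.

Detergent extraction, the obvious choice, could be your selective plate. Six intact sites may suffice for stripping, leaving you with four apparently irrelevant pairs.

A two-site mutant can look wild type after detergent and still fail to move lamin from rim to interior. So make unextracted gonads central to the experiment. Take one equatorial confocal plane per nucleus, subtract background, and calculate rim over interior. Express each gonad's transition-zone mean relative to its mitotic mean. Wild type should come out below 1, and any pair that moves this reliably toward 1 contributes, even if parallel extractions show nothing.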